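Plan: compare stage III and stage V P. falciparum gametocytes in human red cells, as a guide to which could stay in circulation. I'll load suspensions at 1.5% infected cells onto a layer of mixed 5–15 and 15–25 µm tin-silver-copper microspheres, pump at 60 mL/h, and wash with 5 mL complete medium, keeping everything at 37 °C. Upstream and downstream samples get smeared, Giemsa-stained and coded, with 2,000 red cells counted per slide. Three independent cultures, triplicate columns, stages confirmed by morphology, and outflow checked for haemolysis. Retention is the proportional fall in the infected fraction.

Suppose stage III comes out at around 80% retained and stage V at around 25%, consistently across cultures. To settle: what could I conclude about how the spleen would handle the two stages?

The bead layer makes cells squeeze through narrow gaps much as they must at the splenic interendothelial slits, so it is a sensible model of mechanical filtration. Your figures correspond to about 30 infected cells per upstream slide, falling to 6 for stage III and 22 or 23 for stage V. Single slides will be noisy, but nine columns per stage should resolve that gap comfortably.

One thing to weigh is that retention is measured relative to the uninfected cells, which may be older and stiffer in stage V cultures. That would flatter stage V. However, for its true retention to be 80%, roughly three quarters of the uninfected cells would also have to stick. That would leave a conspicuously cell-poor outflow, and ordinary ageing is much more likely to shift the percentage modestly.

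Stage V gametocytes can also activate, round up and leave their red cells if they cool and the pH rises. Holding them at 37 °C largely prevents this, and activation extensive enough to explain the difference would show on your smears.

You could conclude that stage V infected cells pass a spleen-like mechanical filter nearly four times as readily as stage III cells (75% against 20%), consistent with increased deformability at maturity. Stage III cells entering the blood would probably be retained by the spleen, which fits their normal development in the bone marrow, while stage V cells are much better equipped to keep circulating. The percentages are not clearance rates per splenic passage, since the beads lack macrophages and living endothelium, but the ranking is a well-supported prediction.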